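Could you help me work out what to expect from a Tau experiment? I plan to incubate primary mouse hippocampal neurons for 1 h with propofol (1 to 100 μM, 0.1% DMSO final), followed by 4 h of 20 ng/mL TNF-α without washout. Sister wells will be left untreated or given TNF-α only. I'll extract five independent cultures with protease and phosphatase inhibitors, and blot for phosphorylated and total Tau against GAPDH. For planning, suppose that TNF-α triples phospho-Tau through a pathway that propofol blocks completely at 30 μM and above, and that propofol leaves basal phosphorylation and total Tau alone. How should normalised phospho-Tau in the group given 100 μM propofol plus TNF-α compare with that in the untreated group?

At 100 μM, propofol is above the concentration needed for complete block, and without a washout it remains present throughout the TNF-α exposure. The induced phosphorylation is therefore prevented, while basal phosphorylation and total Tau stay unchanged. Your untreated wells lack DMSO, but 0.1% for five hours is generally well tolerated by these neurons and is unlikely to shift phospho-Tau appreciably.

With untreated cells set to 1, TNF-α alone should give about 3, and 100 μM propofol plus TNF-α should give about 1, whether you normalise to GAPDH or total Tau. Expect that group to match the untreated group, within ordinary culture and blot variation.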